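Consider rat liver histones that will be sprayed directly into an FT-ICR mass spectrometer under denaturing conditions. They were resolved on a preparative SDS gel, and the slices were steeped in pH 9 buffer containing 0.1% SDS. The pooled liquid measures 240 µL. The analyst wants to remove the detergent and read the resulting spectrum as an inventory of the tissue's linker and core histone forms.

A peak's intensity depends on the starting amount, the fraction recovered, the fraction left chemically unchanged and the instrument's response. Cleanup controls the middle two factors, whichever analyzer follows.

Ordinary acetone precipitation damages both here. It favors small H4 and can push H1 below detection. It also diverts signal into satellites at M + 98, M + 196 and so on, which mimic proteoforms. The likely explanation is that base promotes acetone condensation into protein-reactive products. Two acetones minus one water give 2 × 58 − 18 = 98 Da.

Cooling and haste leave base and acetone together, and neither reliably prevents the damage. We therefore need a precipitant that retains H1 and acidifies the sample before any acetone arrives. Trichloroacetic acid (TCA) at about 25% does both. For sample volume V and a volume v of 100% (w/v) stock, v/(V + v) = 0.25 gives v = V/3. The procedure follows.

1. Acidify the 240 µL with 80 µL of stock, drop by drop, and mix by inversion.
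2. Allow 30 minutes on ice, sediment at 10,000 × g for 10 minutes at 4 °C, and withdraw the supernatant.
3. With the base gone, wash twice in 500 µL of ice-cold acetone, recovering the pellet each time at 16,000 × g for 5 minutes at 4 °C.
4. Eliminate the acetone by air-drying for 20 minutes at room temperature, dissolving in 100 µL of LC-MS water and drying under vacuum.
5. Only then dissolve in the spray solution, especially if it is basic.

Recovery remains unequal, with H1 favored over H4, so family ratios require each amount to be divided by its recovered fraction. Because direct evidence is sparse, measure those fractions with a five-histone standard, comparing input, eluate and pellet bands on a gel. Its spectrum should retain H1 and show no +98 Da series absent from the unprocessed standard.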